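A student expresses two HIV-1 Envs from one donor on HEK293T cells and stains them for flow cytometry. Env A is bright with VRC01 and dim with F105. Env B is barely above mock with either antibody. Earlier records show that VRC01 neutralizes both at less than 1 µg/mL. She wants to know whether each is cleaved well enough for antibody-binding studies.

She should measure expression with 2G12 and PGT121, then judge PGT151 and non-neutralizing binding separately against it.

**Question 1. Why can't she reject B for its VRC01/F105 ratio?**

Both antibodies need access to the CD4 binding site. Shielding by the 197 glycan can push both toward background on a plentiful, cleaved Env, making their ratio uninformative. Neutralization can persist despite such faint staining. The ratio remains useful for A, where VRC01 binds strongly. How often it misleads is unknown, because the evidence covers very few Envs.

**Question 2. How should she stain and score them?**

She uses both expression markers in case one epitope is absent. She titrates PGT151 and PGT145, which depend on cleavage, and the non-neutralizers F105, b6 and 39F. PG9 is no substitute for PGT145 because it can recognize uncleaved Env equally well.

Each score is the antibody's mock-subtracted fluorescence divided by the marker's mock-subtracted fluorescence. Known cleaved and uncleaved Envs, normalized to that marker, define strong and weak. Strong PGT151 with weak non-neutralizing binding keeps B in, whatever VRC01 shows. Strong non-neutralizing binding excludes it as uncleaved or open. Expression with neither leaves the question unsettled. A positive PGT145 result helps, but a negative may just mean a missing epitope.

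**Question 3. How does she follow up a retained or unsettled Env?**

She compares it with its own cleavage-defective mutant. Even a modest gain in non-neutralizing binding at constant expression shows that those epitopes were present but concealed. Next she immunoprecipitates plasma membrane Env with a cleavage-independent antibody that binds it, seeking mainly gp120 alongside an uncleaved gp160 control. Extra shedding with soluble CD4 is only supporting evidence.

If B proves cleaved and carries the 197 glycan, she can try aspartate at that position to recover VRC01 staining, checking that quaternary binding survives and 17b binding remains weak.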